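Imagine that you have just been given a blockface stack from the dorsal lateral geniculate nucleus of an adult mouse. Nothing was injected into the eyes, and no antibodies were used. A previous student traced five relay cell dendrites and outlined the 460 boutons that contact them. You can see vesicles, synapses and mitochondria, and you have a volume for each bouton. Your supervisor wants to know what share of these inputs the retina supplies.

Most of you would count the big boutons with pale mitochondria. But local interneurons have vesicle-filled dendritic terminals, called F2 boutons, which are about as big, and their mitochondria can be ambiguous or plainly pale. You may be counting inhibition as retinal drive. Flattened vesicles and symmetric synapses would give them away, but blockface images may not resolve either.

So begin by following each bouton through consecutive sections and calling its mitochondria pale, dark, ambiguous or absent. Ignore size, or you will discard small retinal candidates. Boutons without mitochondria stay in the total. Look along their axons, where you will usually find dark ones.

Now comes the part to remember. Go over the entire surface of every pale or ambiguous bouton and ask whether anything synapses onto it. If it receives synapses as well as making them, it is F2, however pale it looks.

Follow the survivors back to their parents. A dendrite with presynaptic sites means an interneuron. An axon whose mitochondria stay pale supports a retinal call. If you lose the process or cannot decide, the bouton is unresolved.

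With R passing and U unresolved, your putative retinal share runs from R/460 to (R+U)/460. That range expresses only doubt about classification. Say how many pale boutons were F2, and split the answer by branch order and dendrite type, keeping X-like dendrites with triads apart from Y-like ones without them.

Then return to the triads, where a retinal bouton contacts both the dendrite and an F2 bouton on that dendrite. If you have one "retinal" bouton synapsing on another, the recipient is probably F2.

The evidence here is limited and labs disagree, so test your own staining by scoring known interneuron terminals blind. Direct retinal labeling would spare you these checks. Without labels or checks, report only putative retinal boutons that may include interneuron terminals.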